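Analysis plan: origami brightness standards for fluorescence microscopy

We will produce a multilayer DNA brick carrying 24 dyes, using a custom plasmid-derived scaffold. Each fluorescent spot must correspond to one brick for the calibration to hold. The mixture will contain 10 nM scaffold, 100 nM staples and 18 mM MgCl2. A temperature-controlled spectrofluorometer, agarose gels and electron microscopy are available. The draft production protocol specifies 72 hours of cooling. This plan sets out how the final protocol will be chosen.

Rationale. We will not adopt 72 hours as a precaution. Complex origami can assemble in 1–4 hours across a few degrees, and continued incubation seems chiefly to generate multimers. A pair of joined bricks would appear as one spot of double brightness. Production will therefore be confined to the temperatures at which folding is observed.

Acquisition. The complete mixture will be monitored by time-resolved light scattering, with excitation and emission matched near 350 nm and any monochromator offset corrected. Following denaturation at 67 °C, the temperature will fall in 1 °C decrements, with about 30 minutes of recording at each. Bound staples approximately double the mass of the scaffold, while free ones add little signal. Early elevated readings will be checked for bubbles.

Window selection. For every step, we will calculate final minus initial intensity. The run of steps with large increases will constitute the window, even if it lies above 60 °C. Melting data will be excluded because they overestimate folding temperatures, and rapid scans because they underestimate them. We will not predict the window from the brick's architecture.

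Dwell selection. Each retained temperature will receive enough time for its trace to level off. Fast steps will get 10–30 minutes, and steps that are still rising will get about 60 minutes.

Production. Samples will spend 15 minutes at 67 °C, pass through the retained steps and then be cooled rapidly to 4 °C, with no gradual descent below the window.

Verification. Since aggregation also raises scattering, acceptance will rest on the gel's leading band, slower bands and wells, together with micrographs of extracted monomers. Partly folded bricks will prompt revision of the window and dwells. Abundant multimers will prompt removal of remaining warm time below the window.

Limitations. The basis for short anneals is qualitative and spans few structures. We assume no particular yield gain and will run the draft protocol alongside once, in case this brick needs longer.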